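A neuroanatomist would naturally expect a tracer placed in a descending pathway to label all the cortical neurons that project downward. In young mice, small injections miss the earliest-born group. Assigning every unlabelled cell to the other class can then invert the apparent sequence of their births.

Activation reporters in injured mouse hearts also leave gaps. Early on, most fibroblasts containing the activation protein do not yet fluoresce, probably owing to a delay, so they dilute the contrast between sorted fractions. Both techniques mislead when the cells they miss go unrecognised.

The following case applies this to an insect.

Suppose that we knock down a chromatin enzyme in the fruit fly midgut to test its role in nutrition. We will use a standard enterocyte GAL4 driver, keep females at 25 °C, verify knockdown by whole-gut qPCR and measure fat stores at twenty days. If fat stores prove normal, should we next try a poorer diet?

An average cannot distinguish uniform suppression from a mixture of silenced and untouched cells. In a mixture, the untouched fraction may support the whole organism.

Enterocytes outside the driver's reach would resemble the untraced neurons and dark fibroblasts, with the added ability to feed the fly. The enzyme could then be wrongly judged unimportant.

For flies this remains a suspicion, prompted by mouse findings that vary among labs. The constitutive Robine Villin-Cre line can leave LSD1-positive patches, which probably explain why its mice look well, while complete deletion with JAX 021504 can impair growth and cause diarrhea. Before changing the diet, therefore, stain for the enzyme and score enterocytes in every midgut region, both early and at twenty days. If positive patches appear, find a driver that leaves almost none before raising another cohort.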